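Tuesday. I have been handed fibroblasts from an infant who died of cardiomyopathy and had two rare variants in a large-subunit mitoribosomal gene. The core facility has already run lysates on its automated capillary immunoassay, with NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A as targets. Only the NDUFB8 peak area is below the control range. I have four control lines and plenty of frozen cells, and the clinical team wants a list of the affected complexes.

It is tempting to answer "complex I," but my only evidence on complex IV is MT-CO2. With a mitoribosomal defect, that protein can stay at control levels while the enzyme is deficient, even in fatal disease. Perhaps residual translation maintains a long-lived protein, though that is untested. Measuring it in a capillary changes nothing, because the peak can be accurate and still misrepresent the complex.

Two additions matter most. First, I will measure nuclear-encoded COX4. At about 17 kDa it sits close to NDUFB8, so it gets its own capillary. I will normalize to total protein, never to COX4. Second, I will order respiratory chain enzyme activities.

If proteomics is available, I will plot log2(patient/control mean) for every subunit, grouped by complex and by large and small ribosomal subunit. Groupwide shifts could expose mild complex III loss too. Complex II should hold steady, while both ribosomal subunits may drop.

I will call complex IV deficient if activity is below our reference range, and reduced in abundance if either marker or the subunit group is reproducibly below controls. "Unaffected" needs normal activity and several normal subunits. Today it is undetermined.

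To tie any deficits to the gene, I will transduce patient and control cells with wild-type cDNA or empty vector and calculate patient/control ratios within each vector. Only the cDNA should help. I will include uncoupled respiration, since basal respiration may barely register a rescue.

My report must not suggest that the MT-CO2 peak makes the variants benign or mild, and I cannot comment on translation without pulse labeling. This pattern is known from very few patients, so I don't know how often it occurs or whether COX4 is always more sensitive. The infant's heart may also have been worse affected than these cells.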